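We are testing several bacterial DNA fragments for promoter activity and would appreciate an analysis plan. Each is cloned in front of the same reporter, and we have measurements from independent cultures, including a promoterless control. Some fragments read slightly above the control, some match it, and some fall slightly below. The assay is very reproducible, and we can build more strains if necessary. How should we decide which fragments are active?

The usual analysis tests each fusion against the promoterless control, which assumes that adding DNA leaves the background alone. An insert may reduce read-through, disrupt a cryptic junction promoter, or change the message's stability or translation. If its background falls, an active fragment can match the control or even read below it. Replication cannot correct this, so give each fragment an inactive counterpart.

1. Find candidate −10 elements on both strands, ideally using start sites from primer extension or sequencing.
2. Disable each with a single substitution. For sigma-70, replace the adenine at −11 with thymine, or the thymine at −7 with adenine. Other sigma factors need different changes. Retain the length, junctions and regulator sites, and remember that divergent promoters sharing a −10 region may both be affected.
3. Where several promoters face the reporter, build the individual mutants and one lacking them all. Use that last construct as the baseline, since removing one promoter can relieve interference with another.
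4. Measure the originals, mutants and promoterless strain together, in one host background and medium.
5. Calculate activity as mean(intact) − mean(fully inactivated). Its standard error is √(SE_intact² + SE_inactivated²).
6. Call a fragment active when inactivation reproducibly lowers expression, wherever it sits relative to the promoterless strain. Seek confirmation from an in vitro transcript of the expected length that disappears on mutation, although a very weak promoter may yield little.

If expression does not fall, report no activity detected from the tested elements under your conditions, because the real promoter might lie elsewhere. Fragments with neither a matched mutant nor transcript evidence remain unresolved.

Evidence on how large these background shifts usually are is thin, and their direction may vary. You can see each one in your system by comparing the fully inactivated construct with the promoterless strain. Do not reuse one fragment's baseline for another.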